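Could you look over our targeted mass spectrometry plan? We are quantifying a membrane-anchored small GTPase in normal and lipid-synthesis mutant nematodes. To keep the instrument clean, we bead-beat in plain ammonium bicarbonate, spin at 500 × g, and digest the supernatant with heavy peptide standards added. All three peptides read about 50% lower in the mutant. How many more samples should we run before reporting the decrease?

Change what you sample before adding replicates. Without detergent, your spin can remove different shares of the GTPase from each strain, and heavy standards cannot account for discarded protein.

Solubilize uncleared homogenate in SDS, remove the detergent with a compatible cleanup, and digest it to measure the total. From another aliquot, keep the 500 × g pellet, resuspend it to the supernatant's volume, and process equal volumes identically. Calculate pellet/(pellet + supernatant) for each strain. If that fraction rises while the total holds, report redistribution. A decrease in abundance must appear in the uncleared digest.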